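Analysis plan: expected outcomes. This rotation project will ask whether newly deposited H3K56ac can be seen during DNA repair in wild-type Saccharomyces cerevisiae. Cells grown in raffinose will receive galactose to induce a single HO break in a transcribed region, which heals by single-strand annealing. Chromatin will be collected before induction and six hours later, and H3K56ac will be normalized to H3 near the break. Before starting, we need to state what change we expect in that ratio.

As designed, we expect no increase. Histones do return after repair, but sirtuins deacetylate H3K56 and keep the mark from accumulating. A flat ratio would show neither failed reassembly nor an absence of incoming H3K56ac.

We therefore amend the design in two main ways. Each culture will be divided and run with and without 25 mM nicotinamide. The six-hour endpoint will become a closely spaced series from induction through repair, because the signal disappears over time even in treated cells.

The outcome will be (H3K56ac IP/input)/(H3 IP/input), divided by the same culture's pre-cut value, at 0.6 kb from the break and at SMC2. We predict a temporary rise at the treated break, with none at SMC2 or in untreated cells.

Repair and H3 recovery will be tracked in both arms. Altered repair, or an equal rise at both loci, would indicate a wider drug effect. If neither arm rises, we will verify cutting, drug activity and antibody specificity. Reassembly will be scored from total H3, and the mark's appearance from the paired series.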